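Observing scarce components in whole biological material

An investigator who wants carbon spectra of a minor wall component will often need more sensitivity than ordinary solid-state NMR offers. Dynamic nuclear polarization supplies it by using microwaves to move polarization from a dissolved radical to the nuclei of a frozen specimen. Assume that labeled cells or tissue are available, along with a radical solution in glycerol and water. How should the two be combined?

Most people would stir them together and wait. In previously frozen, dialyzed Aspergillus fumigatus mycelium, that yields no enhancement even with longer mixing, whereas grinding in the radical solution yields about thirtyfold. Grind that material for 10–15 minutes.

Other specimens may behave differently, and grinding can damage them. Record carbon cross-polarization spectra of a stirred portion with microwaves on and off, changing nothing else. Divide the on intensity by the off intensity, using specimen peaks clear of glycerol. If the gain is ample, keep stirring. Otherwise, grind a matched portion, remeasure, and adopt grinding if it delivers enough signal.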